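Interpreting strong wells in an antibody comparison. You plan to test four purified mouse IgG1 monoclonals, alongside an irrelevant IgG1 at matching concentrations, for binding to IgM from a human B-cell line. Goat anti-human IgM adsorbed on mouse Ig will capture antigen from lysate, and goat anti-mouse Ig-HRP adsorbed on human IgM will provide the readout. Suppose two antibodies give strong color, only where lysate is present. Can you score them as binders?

Compare each antibody with the irrelevant IgG1 at the same concentration, and score a clear, lysate-dependent excess as binding.

This sandwich does give false hits when the samples contain mouse IgM. In a screen of raw hybridoma supernatants, IgM-secreting clones score positive across the board, even with both goat reagents adsorbed. That situation calls for an irrelevant mouse IgM control and, if it reads positive, a parallel protein G-HRP assay on F(ab')2 capture, followed by isotyping.

Your samples are purified IgG1, so they bring no mouse IgM to the well. With both reagents adsorbed and an isotype control on the plate, the ordinary reading applies, and you need no second detector.

1. Run the candidates and the control through the same dilution series.
2. Check that the control and the wells without lysate stay near the blank.
3. Look for a candidate signal that stands above the control and falls on dilution.

If the two strong antibodies behave this way, record them as binders and move them on to specificity testing.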